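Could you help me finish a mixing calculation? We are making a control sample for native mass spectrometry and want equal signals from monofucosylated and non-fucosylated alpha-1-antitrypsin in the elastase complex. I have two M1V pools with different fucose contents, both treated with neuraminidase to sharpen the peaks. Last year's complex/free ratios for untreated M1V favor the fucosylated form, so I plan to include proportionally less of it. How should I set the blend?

Start from equal amounts of the two glycoforms, because last year's correction would leave your complex short of the fucosylated one. Desialylation abolishes its advantage in M1V. The fucose remains, but it appears to act by positioning the sialylated tips that you removed. That mechanism is inferred, so base the recipe on a direct check.

1. Confirm complete digestion in both pools, remembering that one sialic acid (291 Da) resembles two fucoses (292 Da).
2. Assay the digested material beside an untreated aliquot at the same substoichiometric elastase dose, in at least three independent experiments.
3. For matching peaks 146 Da apart, calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated).
4. If the digested F and its uncertainty lie within your tolerance around one, use a single expected R. If F stays high, look for residual sialylation and overlapping adducts.
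5. Blend until the paired peaks are equally intense before adding elastase, then verify the complex spectrum.

Keep last year's references for sialylated M1V only, and recheck if you change variant or digestion.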